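In fluorescence assays where an enzyme's product displaces a dye from a cucurbituril host, a routine 0.5% DMSO vehicle can erase most of the assay window. Matched vehicle controls correct an offset but cannot restore a lost window.

DMSO interferes with the reporter itself, dimming the host-dye complex without any enzyme present while leaving free dye unaffected. It probably competes for the host's cavity, though it might instead dim the dye while still bound. The remedies work either way. In general, even weak solvent binding can disturb a micromolar reporter, because 0.5% DMSO is about 70 mM.

The effect is established for cucurbit[6]uril (CB6) with the dye DSMI in Tris at pH 7.5, and very probably applies whatever the enzyme. Expect to lose about half the signal near 0.05% DMSO. Keep DMSO at or below 0.005% at detection, although both figures may shift with reporter concentrations or buffer.

Dissolve water-soluble inhibitors in water, which preserves both the window and continuous reading. When DMSO is necessary, separate the reaction from detection. For human ornithine decarboxylase, proceed as follows.

1. Preincubate 1 µL of inhibitor stock with 99 µL of enzyme (178 ng/mL) for 15 minutes at 37 °C.
2. Start the reaction at 37 °C with 100 µL of 200 µM ornithine.
3. Transfer timed 2 µL samples into 198 µL of 0.66 µM CB6 and 4 µM DSMI, bringing DMSO to 0.005%.
4. Read after more than 10 minutes in the dark.

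This restores a window suitable for screening. It adds a transfer, gives up continuous reading, and uses more enzyme and substrate. IC50 values can shift between formats, so compare inhibitors within one format. Use 10 mM Tris instead of 50 mM to widen the window further, but do not expect that change alone to prevent DMSO interference.

Other hosts may be far more tolerant, and dilution is costly, so test any other reporter before diluting. On one enzyme-free plate, read it at 0, 0.005, 0.015, 0.05, 0.15 and 0.5% DMSO, plus your intended level, in triplicate, with and without the expected amount of product. The gap between readings with and without product is your window.

The ordinary one-well assay is right when the inhibitors are in water or DMSO is already below the reporter's limit. Readouts without a host and dye, such as radiolabelled CO2 release, escape this particular interference, so the usual DMSO controls apply.

If your window stays near its solvent-free size and well above noise, keep the one-well assay with matched vehicle. If it shrinks badly, use aqueous stocks or dilute to the highest harmless DMSO level, and screen once the product is detectable and the Z-factor exceeds 0.5.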